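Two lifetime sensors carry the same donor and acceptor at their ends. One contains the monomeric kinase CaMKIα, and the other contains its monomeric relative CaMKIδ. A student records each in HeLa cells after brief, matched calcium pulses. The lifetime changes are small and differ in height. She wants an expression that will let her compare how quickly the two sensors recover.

These traces arise as individual molecules return from an open conformation to a closed one. Once calcium has fallen, closure at rate k gives df/dt = −kf for the open fraction f. Small lifetime changes are approximately proportional to f, so ΔL(t) = A exp(−kt).

In a multimer such as CaMKII, recovery also depends on phosphorylation between neighbours, and tags that impair assembly could change it. Both kinases here are monomeric, so assembly never enters the derivation. She can fit A and k as usual and compare the recovery times, 1/k, across cells.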